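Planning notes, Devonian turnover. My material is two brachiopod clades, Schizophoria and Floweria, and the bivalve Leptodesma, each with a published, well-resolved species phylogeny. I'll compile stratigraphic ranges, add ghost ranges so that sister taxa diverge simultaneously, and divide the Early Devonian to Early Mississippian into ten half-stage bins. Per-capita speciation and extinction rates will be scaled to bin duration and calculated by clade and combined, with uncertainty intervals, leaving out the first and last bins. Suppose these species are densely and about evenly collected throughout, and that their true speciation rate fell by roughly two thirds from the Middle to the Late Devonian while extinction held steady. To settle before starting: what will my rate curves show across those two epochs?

Let's start with what we count. Each bin gets originations and extinctions relative to the lineages present and the time elapsed, so neither a longer bin nor a richer fauna automatically raises the rate. Dense, even collecting puts first and last appearances close to the true ones, and dropping the end bins removes the worst edge effects.

We should ask whether ghost ranges could manufacture a decline, since they only move originations backwards. Where an ancestor splits into two new species, the sisters really are the same age, and with this sampling we add only a short, appropriate extension. Where a daughter buds from a surviving ancestor, we wrongly pull her origin back to the ancestor's. That shift is typically part of a species' lifetime, roughly a few million years or about one bin, whereas our two epochs together span over thirty million years. Some early Frasnian originations could thus land in the Givetian, making the fall earlier or steeper. To create a threefold contrast from a constant rate, however, we would need to move something like two fifths of all Late Devonian originations across the boundary. That is unlikely with short extensions, and here the decline is real by assumption.

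Could we distort extinction instead? Ghost ranges leave last appearances alone, but they add lineages to earlier denominators and can lower those rates. They would have to make up about half the standing diversity to halve a rate, so short extensions should have only a modest effect.

We should therefore see speciation fall from the Middle to the Late Devonian to roughly a third of its earlier value, with extinction approximately level within its intervals. Net diversification will drop, turning negative wherever speciation slips below extinction. The combined curve will show this most clearly, the individual clades will be noisier, and we should trust the timing to about a bin.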